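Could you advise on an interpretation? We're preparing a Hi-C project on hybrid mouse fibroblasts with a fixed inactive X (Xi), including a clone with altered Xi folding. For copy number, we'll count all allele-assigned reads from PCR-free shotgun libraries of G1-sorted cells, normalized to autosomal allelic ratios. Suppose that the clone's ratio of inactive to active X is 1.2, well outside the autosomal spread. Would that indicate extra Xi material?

Mapping bias towards one strain is the familiar objection, but your autosomal normalization covers that. More interesting is that you're comparing abundance between chromosomes that also differ in shape. If shape feeds into a count, it can pass for quantity. In Hi-C, pairs within a chromosome inflate the Xi, probably through folding, and unequally between lines, so copy number there should come from interchromosomal pairs alone.

That artifact needs reads that arise from contacts, however. Yours come from purified genomic DNA, with no proximity ligation, so there are no contacts to over-recover.

Go ahead and count all your reads as planned. A ratio of 1.2 would indicate a real relative excess of Xi DNA, about what an extra copy in a fifth of the cells would give.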